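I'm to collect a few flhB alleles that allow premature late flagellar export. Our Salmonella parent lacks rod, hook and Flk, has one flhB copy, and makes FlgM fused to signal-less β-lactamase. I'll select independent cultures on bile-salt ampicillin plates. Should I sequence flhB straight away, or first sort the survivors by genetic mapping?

Growth won't tell me how the reporter got out, and a second route can pass for the first. Nerves given enough lidocaine, for instance, release a peptide even without the channels normally responsible.

To crowd my plates, though, rare routes would need the common one suppressed. Duplicating flhB does that. Then about half the survivors can be secY (prl) mutants exporting unchanged reporter through Sec, and others can have impaired FliP, FliQ or FliR pores that let FliK switch without a structure to measure.

My parent has a single copy. Recessive flhB mutants will show themselves, and should outnumber those classes about a hundredfold or more. I'll purify one survivor per culture and go straight to sequencing flhB.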